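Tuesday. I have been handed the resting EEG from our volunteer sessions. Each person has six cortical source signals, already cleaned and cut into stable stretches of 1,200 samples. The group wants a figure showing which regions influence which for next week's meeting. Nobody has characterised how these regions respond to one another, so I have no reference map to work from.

The usual first move is partial directed coherence with phase-shuffled surrogates. But a few nonlinear couplings could fill my figure with significant false links, even between linearly behaving regions. I'll also run partial mutual information on mixed embedding (PMIME), which selects past values that add information about each region's future. If the linear map is much denser and conflicts with it, I'll doubt that whole map. PMIME can fail on band-specific coupling, though, so disagreement won't prove nonlinearity. Reports are mixed, so I'll first test both on known networks simulated with our spectra.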